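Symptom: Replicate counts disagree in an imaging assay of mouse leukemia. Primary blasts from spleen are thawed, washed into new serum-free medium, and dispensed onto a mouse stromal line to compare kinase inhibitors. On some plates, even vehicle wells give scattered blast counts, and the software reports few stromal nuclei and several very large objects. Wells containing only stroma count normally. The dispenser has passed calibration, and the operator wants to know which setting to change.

Stromal counts drop only where blasts were added, which suggests that leukemia cells in fresh medium are lifting the feeder layer. Look for holes and mixed clumps, which no software setting will resolve. Repeat badly affected plates using serum-free medium conditioned for three days on separate stromal dishes. Centrifuge it, suspend the blasts in the undiluted supernatant straight away, and add one volume to two volumes already in the well. Expect fewer failures, though some will remain. Support comes from limited human work, so confirm with both media that intact mouse cultures give matching drug responses.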